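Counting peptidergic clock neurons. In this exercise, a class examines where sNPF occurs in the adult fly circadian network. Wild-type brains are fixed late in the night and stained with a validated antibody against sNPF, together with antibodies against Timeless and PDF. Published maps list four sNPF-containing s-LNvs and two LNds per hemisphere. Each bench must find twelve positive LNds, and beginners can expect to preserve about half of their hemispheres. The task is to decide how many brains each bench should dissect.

The published map is the appropriate guide here. It misleads when cells are detected through a driver that reproduces only part of the gene's expression. An sNPF-GAL4 line, for instance, can label almost no s-LNvs or LNds in females and under 0.5 of each per hemisphere in males. This class stains the peptide itself, so no driver stands between the map and the measurement. Two cells in each of two hemispheres, with half preserved, give two cells per brain. Each bench should therefore dissect six brains, plus a spare or two.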